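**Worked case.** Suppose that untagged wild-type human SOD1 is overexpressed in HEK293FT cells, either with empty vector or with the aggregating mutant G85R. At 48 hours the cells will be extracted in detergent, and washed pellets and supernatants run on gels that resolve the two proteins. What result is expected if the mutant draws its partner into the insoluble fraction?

One might fear confusing the mutant's band with its partner's, but these gels separate them. The design also recalls a subtler trap, in which a supposed passenger reaches the pellet under its own power. The engineered monomer F50E/G51E does so, becoming about as insoluble as the disease mutant A4V in these conditions, possibly through loss of dimer stabilization. Its pellet band cannot by itself report recruitment, however soluble its fluorescent fusions look.

That trap requires a partner with a high baseline. Here the partner is untagged wild type, which barely pellets in these cells at this time, so the ordinary readout applies.

Divide the wild-type pellet signal by its supernatant signal in each condition. Expect a very low ratio with empty vector and, if G85R draws it into the insoluble fraction, a reproducibly higher one on co-expression.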